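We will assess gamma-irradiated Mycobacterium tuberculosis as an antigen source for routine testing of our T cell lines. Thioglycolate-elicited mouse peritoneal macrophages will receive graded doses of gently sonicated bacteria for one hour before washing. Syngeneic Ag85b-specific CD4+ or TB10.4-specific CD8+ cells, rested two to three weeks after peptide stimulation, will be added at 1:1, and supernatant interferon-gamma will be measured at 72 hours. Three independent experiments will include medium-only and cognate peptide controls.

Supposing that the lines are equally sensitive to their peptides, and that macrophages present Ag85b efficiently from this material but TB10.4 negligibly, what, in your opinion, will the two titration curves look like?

With equally sensitive lines, the curves should reflect how much of each epitope the macrophages display. Ag85b from the ingested material will be loaded onto MHC class II in increasing amounts as the dose rises. TB10.4 must reach class I, and if that happens negligibly, the CD8+ cells will have almost nothing to recognise at any dose.

Could the highest doses lift the CD8+ curve anyway, by inducing IL-12 and IL-18? Previously activated T cells can make interferon-gamma in response to this pair without antigen, but a substantial response needs adequate amounts of both in active form. Irradiated bacteria will stimulate Toll-like receptors, yet they lack the active ESX-1 secretion that promotes inflammasome activation and release of mature IL-18. Unprimed elicited macrophages are also modest producers of IL-12 p70. In addition, free material is washed away after an hour, and the T cells have rested for weeks. Any such contribution should be small beside a cognate response, and is unlikely to change the shape of either curve.

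The peptide controls make the comparison interpretable. A strong response to TB10.4 peptide will show that the CD8+ cells are functional and that the macrophages can display the epitope when processing is bypassed. The exact dose at which the CD4+ response saturates will have to come from the titration.

I therefore expect two clearly separated curves. The Ag85b-specific CD4+ curve will rise with dose, roughly sigmoidally on a logarithmic axis, and level off if the doses go high enough. The TB10.4-specific CD8+ curve will stay essentially flat, at or near the medium-only background, making this material a useful routine antigen for the CD4+ line only.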